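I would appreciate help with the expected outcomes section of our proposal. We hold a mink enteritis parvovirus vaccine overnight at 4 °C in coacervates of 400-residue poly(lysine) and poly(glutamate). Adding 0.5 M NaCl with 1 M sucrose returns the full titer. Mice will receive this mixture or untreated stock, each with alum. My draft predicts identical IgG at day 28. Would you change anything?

Yes, predict lower IgG from the coacervate arm. Full titer shows that the virus enters cells, but the accompanying polypeptides may still obscure epitopes or crowd it off alum. Don't count them as extra adjuvant. Give no fold change, because support is slim and the mechanism unsettled. Propose an unheated, dose-matched pilot, adding stock in release solution with and without polypeptides, plus polypeptides alone, to separate vehicle from polymer effects. Estimate the shortfall as the coacervate/stock ratio of geometric mean IgG titers, with its confidence interval.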